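Enzyme-activated probes are meant to reveal tumors by lighting up where the enzyme works. Yet unreacted probe glows too, and on unwashed tissue that glow is scored as activity. Subtracting the first image fails once the liquid pools or drains, because the unwanted light has moved.

Whenever something besides the target affects brightness and shifts during a recording, a fixed correction leaves a false pattern behind.

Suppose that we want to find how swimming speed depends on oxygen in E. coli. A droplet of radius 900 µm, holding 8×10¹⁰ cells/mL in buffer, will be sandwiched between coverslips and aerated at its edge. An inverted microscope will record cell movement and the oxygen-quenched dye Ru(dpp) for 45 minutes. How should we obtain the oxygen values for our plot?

The bacteria affect the light and, like the pooling probe, need not stay where they started. Oxygen penetrates only about 300 µm at this density. Further in, cells stop swimming and fall onto the lower coverslip, where they scatter light between dye and objective. The dimming reads as oxygen, so our plot would show cells stalling at concentrations that really support swimming.

Well-mixed standards, like that first image, describe an arrangement that no longer exists, even if their density matches. The remedies differ, however. Unreacted probe can be separated when its spectrum is distinct, whereas sediment takes light away and offers no extra emission to unmix.

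The settled core must therefore be located independently and left unconverted. Trace it in a bright-field image at every time point, checking at high magnification that its cells are still. Report it as inferred anoxic. For the plot, convert only the motile shell, averaging background-corrected intensity by distance from the edge, and check that oxygen approaches zero at the core boundary.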